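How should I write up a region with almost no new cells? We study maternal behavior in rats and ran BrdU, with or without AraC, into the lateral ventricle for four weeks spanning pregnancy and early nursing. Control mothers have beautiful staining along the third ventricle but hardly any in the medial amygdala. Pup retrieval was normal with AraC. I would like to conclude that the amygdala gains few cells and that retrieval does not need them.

Your staining hugs the ventricle, and the ventricle is where you put the drugs. That pattern may just map their reach. Both appear to miss the medial amygdala by this route, probably through early clearance, so neither conclusion follows. This limitation rests on qualitative evidence, and you can check it in your own animals.

Start by moving BrdU to once-daily intraperitoneal injections in both groups for the whole treatment period. Typical doses are 50–200 mg/kg, but BrdU can harm developing pups, so review dose and timing with your veterinarian and use the least that gives dependable counts.

Next, test whether AraC does anything in the amygdala. Run a small cohort with AraC or vehicle pumps, and work out 1 − (mean AraC count ÷ mean vehicle count) there and in the anteroventral periventricular nucleus.

Return to pup retrieval if both regions lose labeled cells. If neither does, troubleshoot delivery and dose. If the loss is only periventricular, you need a different target or a separately validated local infusion.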